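Yolk is scarce in the ovaries of young fruit flies after three weeks of cold, short days. Leave the flies in the same incubator for several more weeks and it returns, probably because dormancy loosens. The three-week picture exaggerates how arrested they will remain.

Flies also respond differently to a strong electrical stimulus if weaker ones come first. Some that would otherwise have a seizure apparently become resistant, possibly because their nerve endings run short of transmitter vesicles, despite minutes of rest.

The biology differs, but in each case a history of exposure reduces the response. We ask users to allow for this when booking runs such as the following.

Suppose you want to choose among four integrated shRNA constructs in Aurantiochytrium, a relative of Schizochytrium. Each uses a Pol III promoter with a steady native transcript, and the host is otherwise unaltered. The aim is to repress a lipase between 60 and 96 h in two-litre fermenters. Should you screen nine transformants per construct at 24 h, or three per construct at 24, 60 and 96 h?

Continuous hairpin expression corresponds to the prolonged cold or successive shocks, and silencing is the response that might diminish. If it does, the larger early screen will give a precise overestimate, and you may scale up a construct that lets the lipase return during production.

We recommend the time course. In Schizochytrium, knockdown declines within a culture despite steady promoters, possibly because that host has no RNA-dependent RNA polymerase (RdRP) to amplify silencing. Adding one regains approximately 20% at 96 h, which serves as a working discount there. In your species, fading is only a suspicion, and that number should not be borrowed. Check whether your strain encodes an RdRP, measure normalised target mRNA against the parent at all three times, and rank constructs on the two late values. If those are inadequate, compare your best construct with and without an added RdRP across a full run.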